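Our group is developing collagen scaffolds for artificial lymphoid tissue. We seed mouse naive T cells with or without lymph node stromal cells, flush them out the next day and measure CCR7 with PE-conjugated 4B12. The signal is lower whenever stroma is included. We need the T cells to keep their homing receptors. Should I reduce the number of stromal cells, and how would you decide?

A 4B12 signal reflects both how much CCR7 is present and how much is occupied. Stroma can secrete CCL19, concealing receptors your cells still have.

Before changing the scaffolds, harvest both conditions cold and split each. Mock-wash one portion and give the other about 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl. Immediately neutralize, rinse twice and stain. Recovery to the acid-washed, stroma-free level argues against receptor loss. Experience elsewhere is mixed, so verify with cold CCL19 loading that dimming occurs and that your wash reverses it harmlessly.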